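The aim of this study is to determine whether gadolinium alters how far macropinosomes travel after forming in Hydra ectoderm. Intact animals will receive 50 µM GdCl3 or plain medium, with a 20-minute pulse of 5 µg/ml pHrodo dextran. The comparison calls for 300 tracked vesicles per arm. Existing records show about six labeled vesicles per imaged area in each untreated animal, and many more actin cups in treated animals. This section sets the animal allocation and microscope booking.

Each arm will receive 300/6 = 50 animals and equal microscope time, with the same area imaged per animal. Tracking requires completed vesicles, so cup enrichment will not enter the calculation. Under these conditions, gadolinium increases cups without detectably increasing filled macropinosomes. Cup counts depend on lifetime, while vesicle output depends on successful closure. Shrinking the treated arm k-fold would therefore leave about 300/k tracks and weaken the distance comparison.

The uptake evidence is limited and allows a modest change. We will reduce the allocation only if a dextran pilot shows a gain in at least three independent preparations of about ten animals per condition. Groups will be pulsed in parallel, washed, relaxed in 2% urethane and imaged immediately, because urethane is cytotoxic. Analyses will nest vesicles within animals and animals within preparations.

Vesicle yield will be checked in the first treated batch. If it disagrees with cup abundance, we will film actin and dextran every few seconds and score the fraction of cups leaving a filled vesicle. A pH-insensitive dextran will test whether impaired acidification hides vesicles from tracking.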